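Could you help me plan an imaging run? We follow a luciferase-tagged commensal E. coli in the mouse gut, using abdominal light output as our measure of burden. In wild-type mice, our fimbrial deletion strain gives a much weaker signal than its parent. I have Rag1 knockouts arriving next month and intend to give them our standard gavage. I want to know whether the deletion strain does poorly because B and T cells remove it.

First image both strains in knockouts given the standard dose or a tenth of it, going lower if needed. A permissive host can let a weak colonizer catch up, so matching signals at one dose are inconclusive. Evidence for this masking is limited, and your pilot checks it. Choose a dose where the parent reliably glows well above background and the strains separate. Repeat with about ten fresh mice per group, including a complemented strain, and report every dose. A remaining gap shows a contribution independent of B and T cells.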